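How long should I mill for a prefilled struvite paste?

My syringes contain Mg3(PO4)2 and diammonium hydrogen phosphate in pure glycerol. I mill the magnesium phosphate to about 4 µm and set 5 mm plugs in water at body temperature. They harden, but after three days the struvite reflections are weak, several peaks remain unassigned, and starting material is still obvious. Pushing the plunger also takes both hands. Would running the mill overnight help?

Go coarser, and check those unassigned peaks against dittmarite. It holds one crystal water to struvite's six and can take over in fine glycerol pastes. The likely explanation is that narrow pores and a rapidly formed crust keep water out, even at your plug size. More grinding is unlikely to improve conversion.

Sieve fresh crushed material below 355 µm and dry-mill it for around an hour, aiming for 13 µm by laser diffraction in isopropanol. Make one paste from that alone and another with a quarter replaced by your existing powder. Keep the salt and glycerol proportions identical. Expect the first to give the most struvite and the second to inject most easily.

Compare plateau forces, then run Rietveld analysis after three and seven days. Convert weight fractions to moles and calculate P/(P + 3R), where P totals struvite, dittmarite and newberyite and R is remaining Mg3(PO4)2. Similar values for your old and new pastes would mean that milling mainly switched the product.

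This has only been characterised for one recipe, so verify it before remaking your stock.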